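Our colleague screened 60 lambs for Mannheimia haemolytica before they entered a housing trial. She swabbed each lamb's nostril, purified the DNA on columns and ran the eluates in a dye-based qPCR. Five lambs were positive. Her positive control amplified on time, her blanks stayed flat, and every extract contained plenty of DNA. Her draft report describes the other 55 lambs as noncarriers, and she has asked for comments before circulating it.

Most people would start as she did, with undiluted eluate, because it holds the most target. However, nasal extracts can leave the column inhibitory enough to silence true positives, and a control in clean buffer will not show it.

She should repeat all 60 samples with a neat well beside a 1:10 well, scoring a correct melt peak in either as positive. The count could rise severalfold. Rechecking only her five positives would overlook the most inhibited extracts.

Where both wells amplify, a diluted Cq clearly less than 3.3 cycles after the neat Cq signals inhibition. Her choice of routine template should follow from whether dilution gains more lambs than it loses. The size of the benefit is poorly established and untested for this assay. With shifts near 3.3 and no gains, neat eluate is better.

The word "noncarriers" should also become "no shedding detected". Nostril samples can miss most carriers even after dilution. To classify these lambs, she needs nasopharyngeal swabs, which generally offer more target, less background DNA and weaker inhibition.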